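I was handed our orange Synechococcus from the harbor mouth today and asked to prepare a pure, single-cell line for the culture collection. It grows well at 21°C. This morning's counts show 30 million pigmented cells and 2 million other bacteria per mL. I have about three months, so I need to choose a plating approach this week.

Contaminants could swim through a pour plate, yet lone Synechococcus often need bacterial company. I'll therefore embed live Henriciella at 100,000 cells/mL in 0.3% agarose medium and cover it with a 0.2 µm filter, which passes their chemical support. I'll immediately spot 10 µL drops at 125 cyanobacteria/mL. Above all, I must dry the spots completely in the hood, or contaminants will still swim. About 1.25 colonies per spot, matching my input, would support single-cell origin. I'll then test each pick for bacteria with broth and SYBR staining.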